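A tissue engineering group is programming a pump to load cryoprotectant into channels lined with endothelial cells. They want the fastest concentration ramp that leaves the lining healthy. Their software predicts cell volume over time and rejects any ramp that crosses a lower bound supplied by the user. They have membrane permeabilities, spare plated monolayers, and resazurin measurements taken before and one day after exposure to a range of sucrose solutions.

The ramp depends on the volume bound, so begin with how that bound is inferred.

1. At equilibrium with a nonpermeating solute, relative osmotically active volume is v = M₀/M, where M₀ is isotonic osmolality and M is the applied osmolality. Solute identity does not appear.

2. If volume alone determined injury, all such solutes would therefore give one yield curve. A sucrose series cannot test that premise, and it can fail: sucrose may injure endothelial layers more than nominally matched NaCl. Sugar alone could make the ramp needlessly slow, while salt alone could overstate safety in sugar solutions. It follows that both must be run.

3. The comparison requires equal M. Prepare both in the same isotonic HEPES saline with calcium and magnesium, every 500 mOsm/kg from 500 to 4000. With m in moles per kilogram of water, sucrose supplies roughly m(1 + 0.095m) Osm/kg and NaCl supplies 1.85m to 2.0m. Verify by osmometry.

4. Signal also depends on seeding, growth and handling, which ratios cancel. Read the wells, expose both series together for 15 minutes, return them to isotonic conditions, and reread after 24 hours of culture. Then Y = (final/initial)/(control final/control initial), using identically washed isotonic controls.

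5. For each solute, fit Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM = M − M₀ and constants A, B and C. Rearranging for an acceptable yield y, close to 1 and above A, gives M = M₀ + B[(1 − y)/(y − A)]^(1/C).

6. Coinciding curves support volume as the cause. Separated curves warrant checking osmolalities and detachment. Evidence across laboratories conflicts, and sucrose nonideality may explain some of the gap, so measure it in these cells.

7. To satisfy both curves, choose M below the smaller result and enter M₀/M as the bound on osmotically active volume. Confirm the complete protocol in the channels, assessing swelling and cryoprotectant toxicity separately.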